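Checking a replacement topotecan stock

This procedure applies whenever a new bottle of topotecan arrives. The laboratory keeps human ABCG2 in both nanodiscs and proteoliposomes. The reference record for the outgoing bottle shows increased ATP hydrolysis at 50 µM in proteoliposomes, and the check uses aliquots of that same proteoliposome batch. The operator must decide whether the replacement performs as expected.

1. Confirm the batch label. Topotecan can switch from stimulating to slowing ABCG2 when a different reconstitution, such as nanodiscs, accelerates drug-free cycling. Here the membranes match the reference, so expect the usual stimulation.
2. Run vehicle, old stock and new stock together, with drug at 50 µM, so that daily variation affects them equally.
3. Accept the replacement if both stocks stimulate equally within normal replicate scatter.
4. If only the new stock fails, remake it and retest, because the shared membranes cannot explain that difference.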